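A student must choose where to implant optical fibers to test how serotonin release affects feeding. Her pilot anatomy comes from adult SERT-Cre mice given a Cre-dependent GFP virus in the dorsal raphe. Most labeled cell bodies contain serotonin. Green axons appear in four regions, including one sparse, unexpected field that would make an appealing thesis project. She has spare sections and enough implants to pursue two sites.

Cre-dependent viruses can label some neurons lacking Cre, so green axons are not necessarily serotonergic.

**Does her cell count validate all four sites?** No. A few non-serotonergic cells with converging axons could produce an entire sparse field.

**What should she do before surgery?** She should stain each region for GFP, serotonin and its transporter, then require either identity marker to follow individual green fibers through consecutive confocal slices.

**Which sites deserve implants?** Only those with confirmed axons qualify. Otherwise, she could spend months testing a serotonin pathway that her tracing never established.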